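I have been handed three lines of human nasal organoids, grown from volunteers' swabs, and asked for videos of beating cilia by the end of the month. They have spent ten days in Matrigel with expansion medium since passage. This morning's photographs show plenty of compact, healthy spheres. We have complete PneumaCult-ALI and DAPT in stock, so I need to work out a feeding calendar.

Those compact spheres worry me. Cilia normally face inward, so switching directly, as for hollow lung organoids, could leave little beating. I'll open lumens first with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, refreshed on day 2. After confirming more and larger cavities, I'll feed complete PneumaCult-ALI plus 10 µM DAPT every other day, expecting dense beating 6–10 days later. Evidence is qualitative and labs' results are mixed, so I'll also switch one well per line directly and compare the fractions beating.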